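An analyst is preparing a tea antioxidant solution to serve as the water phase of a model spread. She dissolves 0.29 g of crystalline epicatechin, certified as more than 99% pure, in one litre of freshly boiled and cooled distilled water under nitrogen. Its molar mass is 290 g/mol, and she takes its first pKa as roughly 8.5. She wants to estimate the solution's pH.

Hastily assigning this solution a pH near 4 would assume acid that is absent. Such values can arise with formulated tea extracts, whose other ingredients may include acidulants. Here the solid is over 99% epicatechin, so the ordinary weak-acid derivation holds.

Each dissociation yields one proton and one anion, both at concentration x. Therefore Ka = x²/(C − x). Because very little dissociates, x ≈ √(KaC), and pH ≈ (pKa − log C)/2.

With C = 0.29/290 = 0.001 mol/L, this gives (8.5 + 3)/2. She should expect about pH 5.8.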